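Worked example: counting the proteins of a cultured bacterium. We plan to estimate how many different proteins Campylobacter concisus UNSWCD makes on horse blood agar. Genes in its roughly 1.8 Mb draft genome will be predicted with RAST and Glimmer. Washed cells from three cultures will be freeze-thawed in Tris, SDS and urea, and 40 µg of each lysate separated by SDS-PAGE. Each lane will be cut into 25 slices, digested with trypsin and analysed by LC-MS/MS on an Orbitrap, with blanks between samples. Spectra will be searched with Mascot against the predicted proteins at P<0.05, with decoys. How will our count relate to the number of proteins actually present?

A protein can be counted only if its sequence is in the database. A 1.8 Mb Campylobacter genome should encode roughly 1,800 proteins, and compact bacterial genes are readily predicted. RAST and Glimmer would have to miss hundreds of expressed genes to alter the picture. Likely omissions amount to a few percent, mainly very short genes or those broken at contig ends.

The handling causes more loss. SDS and urea solubilise proteins well, and the gel removes both before digestion. Urea can carbamylate lysines if heated, but without heating this should affect few identifications. Very small proteins can escape from the gel, hydrophobic peptides stay in slices or stick to tubes, and washing discards secreted proteins. Scarce proteins also fall below detection. Together, these losses could plausibly involve hundreds of proteins.

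False identifications work in the opposite direction. Horse proteins surviving the washes, along with keratin and trypsin, could yield occasional mistaken matches, so their sequences belong in the search. Mascot's P<0.05 is not a protein-level error rate, but the decoys allow filtering to about 1%, leaving roughly ten false entries per thousand. That is far too few to offset the losses.

The count will therefore be a reasonable lower bound on the proteins present under these conditions. It should capture nearly all abundant proteins and probably a majority of those expressed, while missing mainly scarce, small and very hydrophobic ones. Gene prediction will contribute little to the shortfall, and an undetected protein should not be assumed absent.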